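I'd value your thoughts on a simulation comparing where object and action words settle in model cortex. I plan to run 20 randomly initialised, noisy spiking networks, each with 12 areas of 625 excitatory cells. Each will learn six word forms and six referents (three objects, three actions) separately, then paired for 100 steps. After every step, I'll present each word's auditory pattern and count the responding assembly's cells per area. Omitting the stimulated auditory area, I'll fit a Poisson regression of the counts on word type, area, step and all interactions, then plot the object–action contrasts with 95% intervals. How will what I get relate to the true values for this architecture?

Object and action words share a network, so its general excitability should largely cancel from their contrast. However, they use different patterns and recruit different random connections. Those differences do not cancel, and learning carries them forward from step to step. Your regression would treat 132,000 counts as independent, although they come from only 20 networks and 120 words.

Assembly cells also ignite together, so counts are likely to vary more than a Poisson model allows. As a rough illustration, a mean of 20 with a standard deviation of 10 gives five times the assumed variance. Intervals would then be about 2.2 times too narrow and cover the truth only about 60% of the time. If step is a numerical predictor, treating 100 strongly correlated readings as fresh evidence could shrink them several times further. A single log-linear slope would also misrepresent growth that plateaus. Treating step as categorical avoids those two problems, but leaves the excess variance.

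I expect your estimated contrasts to be roughly centred on the architecture's true values, provided step is modelled flexibly, but your 95% intervals to be too narrow and to miss those values far more than 5% of the time. Large visual-versus-motor differences will probably hold, while small differences in other areas will look falsely convincing. Calculate the object–action contrast within each network for each area and step, then form intervals across the 20 networks, or bootstrap whole networks. A dispersion correction alone will not fix the dependence.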